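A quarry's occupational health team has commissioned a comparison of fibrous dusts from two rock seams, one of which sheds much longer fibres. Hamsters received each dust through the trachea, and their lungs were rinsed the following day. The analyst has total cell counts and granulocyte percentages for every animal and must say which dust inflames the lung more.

Let a lung contain N granulocytes, of which rinsing retrieves a fraction r. The count is C = rN, so C₁/C₂ = (r₁/r₂)(N₁/N₂). Ranking by C assumes similar fractions. If congestion lowers r by a larger factor than inflammation raises N, the order flips. This mechanism is unproven and r is unknown, so no correction follows. We need an observation independent of r: blinded lesion scores from every lobe of unrinsed lungs, at identical dose and time. Rank the dusts where scores and counts concur. Severe lesions with modest counts leave the order undecided.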